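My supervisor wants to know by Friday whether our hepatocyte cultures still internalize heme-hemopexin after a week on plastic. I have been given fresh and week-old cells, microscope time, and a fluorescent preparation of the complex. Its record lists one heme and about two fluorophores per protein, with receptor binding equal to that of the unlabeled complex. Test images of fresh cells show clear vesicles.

Most people would add the fluorescent complex, wash, and compare the cells under the microscope. I should check whether a dark culture would mean anything before I do the same.

It might not if this were tagged ferritin. With roughly one label per thousand iron atoms, and a tag that could impede entry, ferritin might feed a cell without lighting it up. I would then need iron-starved recipients and a measure of their recovery. Here, one heme means one iron atom, so I have two labels per iron. Binding is preserved, and fresh cells give a visible signal. Ordinary imaging will do.

I will pulse both cultures at the same concentration for fifteen minutes at 37 °C, strip the surface-bound probe, and image with fixed settings. Wells without probe will give me each culture's autofluorescence, and wells with excess unlabeled complex will show nonspecific uptake. I will compare specific signal per living cell across replicate cultures. If the older cells are dim while fresh ones are bright, I will report that internalization has declined.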